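A population geneticist naturally assumes that ignoring very common variants is cautious. Without recombination, however, beneficial mutations drag mildly harmful ones to high frequency. The cutoff deletes the evidence of this, so harmful passengers get counted as adaptations.

A cell biologist measures migration by counting cells on a porous membrane's underside. In long assays, some cross and fall off, so a treatment that loosens attachment can seem to block movement. Both analysts discard a part that would change their answer.

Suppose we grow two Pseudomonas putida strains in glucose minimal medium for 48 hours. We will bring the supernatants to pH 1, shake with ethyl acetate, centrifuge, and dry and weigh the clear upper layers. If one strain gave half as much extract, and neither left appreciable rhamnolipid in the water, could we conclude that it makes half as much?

Only one fraction is measured. When target can collect elsewhere, that fraction understates the total, possibly by different amounts in each group.

| Case | Kept | Discarded |
|---|---|---|
| Evolution | Mid-frequency variants | Common variants |
| Migration | Attached cells | Fallen cells |
| Extraction | Clear solvent | Layer between the liquids |

At pH 1 this interphase is heavy, and probably consists of proteins that trap product. Both masses will run low, and the apparently weaker strain might simply lose more.

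So the conclusion wouldn't follow. Over 98% can leave the water while far less reaches the solvent. Too much acid and too little both cost product, so extract at pH 3.0, where the interphase is slight in this medium. For each strain, measure rhamnolipid by HPLC, multiply by measured volumes, and divide the mass in the solvent by the starting mass to get recovery.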